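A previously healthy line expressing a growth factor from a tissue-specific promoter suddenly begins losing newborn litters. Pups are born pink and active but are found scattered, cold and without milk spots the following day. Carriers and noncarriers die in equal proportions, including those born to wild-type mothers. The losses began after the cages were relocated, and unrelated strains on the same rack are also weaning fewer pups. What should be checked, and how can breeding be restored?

Disturbance at the new location is most likely stopping the mothers nursing. Deaths regardless of genotype and losses in neighbouring strains argue against the transgene. Check these in order:

1. Look for vibration and noise, including ultrasound, from blowers, doors, cage washers or building work.
2. Log light overnight, and correct faulty timers or stray illumination.
3. Confirm 20 to 24°C, 40 to 60% humidity, correct cage airflow and working water valves.
4. Ask about changes in handling, bedding or diet.

Moving half the breeders to a quiet, proven rack both tests and treats the problem. Provide 8 to 10 g of nesting material, and avoid cage changes from two days before birth until five days after. Foster valuable litters promptly if milk spots are absent.

Expect recovery within one or two litters. Otherwise, request necropsies and health screening.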